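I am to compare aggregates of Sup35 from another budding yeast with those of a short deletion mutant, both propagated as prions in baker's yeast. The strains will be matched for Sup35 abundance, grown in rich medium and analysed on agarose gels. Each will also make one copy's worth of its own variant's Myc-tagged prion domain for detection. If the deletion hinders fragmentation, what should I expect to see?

Unequal expression is the obvious worry, but matching the abundance deals with that.

What holds my attention is that my reporter gets built into the thing it reports on, in both strains. Anything bound to a working assembly can alter its turnover without making cells sick. RNA beacons can do this, raising the level of the transcript they are meant to count, probably by stabilising it.

Poorer fragmentation should give larger aggregates, but my tagged domain might compensate. I could then see identical smears and dismiss a real defect.

I can't predict that for this protein. I do know that with baker's yeast's own Sup35, a tagged prion-domain fragment can cancel a deletion's size shift, even as a single, mutation-matched copy under the native promoter. So I will first run both strains without the fragment, using an antibody that recognises this Sup35. If I still need Myc, I will put it on the full-length variants and require them to reproduce the untagged difference, in direction and roughly in size, on the same gel.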